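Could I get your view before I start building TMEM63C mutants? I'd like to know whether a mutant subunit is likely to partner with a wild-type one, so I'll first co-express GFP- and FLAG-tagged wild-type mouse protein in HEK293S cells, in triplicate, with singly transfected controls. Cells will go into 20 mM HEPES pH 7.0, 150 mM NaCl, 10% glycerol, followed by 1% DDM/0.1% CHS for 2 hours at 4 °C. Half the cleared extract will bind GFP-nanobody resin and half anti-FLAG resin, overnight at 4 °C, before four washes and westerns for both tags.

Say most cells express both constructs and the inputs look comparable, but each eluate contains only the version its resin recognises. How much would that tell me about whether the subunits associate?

It would be good evidence that the subunits don't form a stable complex, and I'd plan the mutants on the working assumption that each acts independently of wild type.

I'm thinking first about what a dimer would give you. With both constructs made at similar levels in the same cells, random pairing would put roughly half of each tagged protein with a partner carrying the other tag. Higher oligomers would give even more mixing. That should be easy to see on a western. Each resin capturing its own target shows that the tags are accessible and the pulldowns worked, and you'd have the same negative in both directions, three times over.

The thing I'd pause over is whether the detergent could pull apart a complex that exists in the membrane. For that to explain your result, essentially all of it would have to separate, leaving not even a faint partner band. But DDM with CHS, in the cold, with glycerol and physiological salt, is a mild treatment that routinely keeps oligomeric channels together. Overexpression also favours association, so if anything this experiment tends to err towards a positive. A weak or lipid-dependent contact could be lost during the overnight binding and washes, which is why I'd say "no stable association detected" when writing it up. That possibility isn't enough reason to expect an obligate dimer, or to hold up the cloning.

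So I'd go ahead and build them. I wouldn't expect a mutant to poison wild-type channels by co-assembling with them, and in co-expression the simplest prediction is two separate populations whose activities add according to how much of each reaches the membrane.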